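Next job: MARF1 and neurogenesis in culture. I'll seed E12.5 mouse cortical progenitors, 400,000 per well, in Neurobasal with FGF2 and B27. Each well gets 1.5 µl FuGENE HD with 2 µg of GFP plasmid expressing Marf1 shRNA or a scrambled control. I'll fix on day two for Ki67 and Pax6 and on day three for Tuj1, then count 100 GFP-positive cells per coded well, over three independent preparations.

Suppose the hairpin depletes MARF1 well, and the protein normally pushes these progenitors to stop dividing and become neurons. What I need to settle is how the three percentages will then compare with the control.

Let's follow a progenitor from the dish to the tally. It first has to take up plasmid, and 1.5 µl of FuGENE HD for 2 µg of DNA is a lean ratio, so we may transfect only a small fraction. That would matter if we ran short of cells to score, but even 1% of 400,000 is 4,000, and we need 100. Both arms get the same mixture, and because GFP and the hairpin share a plasmid, untransfected cells stay out of our denominator.

Next, MARF1 falls, and our green cell can keep cycling, become a neuron or die. Death is the route that could fool us, because losing neurons would raise the progenitor percentage without any change in fate. To move progenitors from, say, 50% to 65%, we would have to lose nearly half of the other cells selectively. The scrambled control shares the burden of reagent, GFP and hairpin expression, so that would need a strong toxicity specific to both sequence and cell type. Nothing here suggests one, and condensed nuclei or fewer green cells per field would probably give it away.

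Finally, we fix and stain. Knockdown takes a while, and cells already committed at plating will differentiate regardless, which trims the difference. Still, two to three days allows a few divisions, and these cultures make neurons even in FGF2, so we have room to see a shift.

We should therefore expect higher Ki67-positive and Pax6-positive percentages on day two, and a lower Tuj1-positive percentage on day three, among GFP-positive knockdown cells than among scrambled controls. With the push towards differentiation weakened, more cells remain cycling progenitors and fewer become neurons. The shift will probably be partial, and the three figures need not sum to 100, since Ki67 and Pax6 overlap and Tuj1 is scored a day later.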